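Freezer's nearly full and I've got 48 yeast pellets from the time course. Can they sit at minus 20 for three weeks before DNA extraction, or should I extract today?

They can sit at minus 20. Yeast pellets keep well there for three weeks, and usually for months, for PCR, barcode sequencing or ordinary short-read sequencing, so there is no need to extract today.

A few things help when you put them away:

- If they aren't frozen yet, spin them down and remove as much medium as you can. They need no glycerol or buffer.
- Put them at the back of a manual-defrost freezer if possible, since frost-free models warm up periodically.
- Use freezer-safe labels or a solvent-resistant marker on both lid and side. All 48 will fit in one standard box if they are in microcentrifuge tubes, or in a sealed bag if there is no room for a box.
- If they are in bulky conical tubes and still unfrozen, resuspend each in about 1 mL of water, transfer to a microcentrifuge tube, spin and remove the liquid. If already frozen, leave them as they are.

Extracting today would save little space, since you would still have 48 tubes unless you eluted into a plate. The main reason to change plans is if you also want RNA from these pellets, in which case they belong at minus 80. If you want live cells later, make glycerol stocks from unfrozen culture and keep those at minus 80 too.

On extraction day, add the first buffer straight to the pellets as they thaw. Two batches of 24 suit most microcentrifuges, and mixing time points across the batches stops a batch difference from looking like a trend over time.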